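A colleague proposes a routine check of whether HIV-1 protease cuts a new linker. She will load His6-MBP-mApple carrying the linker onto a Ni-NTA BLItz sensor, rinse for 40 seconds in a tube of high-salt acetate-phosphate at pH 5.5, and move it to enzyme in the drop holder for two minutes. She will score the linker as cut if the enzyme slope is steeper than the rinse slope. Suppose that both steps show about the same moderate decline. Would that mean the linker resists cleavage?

No, equal slopes could conceal real cleavage. With these substrates under such conditions, signal falls moderately during the first tube wash, then stops falling during a subsequent wash in a drop. The rinse therefore overstates the drift to expect later, and her rule could reject a perfectly usable linker. Her plan cannot establish cleavage either, because nothing shows what a sensor with the same history would do without active enzyme.

I recommend revising the run as follows, at room temperature and 2200 rpm:

1. Load purified substrate at 14 µM in a 4 µL drop for 60 seconds.
2. Give it a full 60 seconds in a 250 µL tube of buffer.
3. Follow with 30 seconds in a 4 µL drop of reaction buffer. If the reaction will contain DMSO, include another wash at that concentration.
4. Record digestion in a 4 µL drop.
5. Repeat everything with buffer alone and with inactive or fully inhibited protease.

Those controls should be nearly flat, whereas active protease on a cleavable substrate gives a clear fall. She should retain both washes, since the flattening could reflect either rebinding in the drop or the earlier departure of loosely held protein.

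If she wants to know whether the vessel matters, she can take one loaded sensor through four enzyme-free steps of 60 seconds: tube, drop, fresh tube and fresh drop. She should compare slopes and disregard the jumps at transfers. If the loss restarts in the second tube and stops in the last drop, she should stay with drops. If that tube is flat, washing time accounts for the change and she can use either. If the drops decline too, she should subtract a matched blank and consider a pH above 6, provided the enzyme tolerates it.

I would approve the revised plan and score the linker as cut when its trace falls clearly while both controls stay nearly flat.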